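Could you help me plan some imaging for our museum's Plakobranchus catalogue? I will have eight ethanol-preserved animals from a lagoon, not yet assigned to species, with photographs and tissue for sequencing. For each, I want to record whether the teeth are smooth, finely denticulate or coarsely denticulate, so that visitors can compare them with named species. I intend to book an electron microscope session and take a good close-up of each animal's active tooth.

With one close-up per animal, the active tooth would be speaking for the whole radula. In another sacoglossan, Elysia aowthai, that can fail, because smooth and finely denticulate edges can occur in the same individual. An older tooth may even bear denticles while the active one looks smooth, though very little material supports that pattern. The cause has not been identified.

This doesn't establish that your animals vary. The coarse denticles of Plakobranchus noctisstellatus appear regular, but the evidence is too slight to exclude variation, so use your session to check.

1. Dry the cleaned radulae, coat them with gold and use scanning electron microscopy at 15 kV. Don't sort them as smooth beforehand under a light microscope, where fine denticles may be invisible.
2. Photograph each whole radula first, so that every close-up can be placed relative to the active tooth.
3. Take your planned close-up, then compare that edge with those down the descending limb. Don't skip these teeth as too worn.
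4. If you have seen only smooth edges, continue through every clean, unbroken edge visible in both limbs, and note how many you could assess. A single clearly denticulate tooth proves that the animal makes denticles, whereas several smooth ones cannot prove the reverse. Even unused ascending teeth are no substitute for this survey.
5. Wherever teeth differ within an animal, put images of each state in the catalogue, along with their positions.

When you turn to named species, regard any account of smooth teeth as unconfirmed if it came from one tooth or from light microscopy. Should your animals prove to vary internally, compare tooth tips, pericardium, dorsal sinuses and sequences before assigning names, since denticulation alone would not separate them.

Book enough time to work along both limbs, and write each catalogue entry from that comparison.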